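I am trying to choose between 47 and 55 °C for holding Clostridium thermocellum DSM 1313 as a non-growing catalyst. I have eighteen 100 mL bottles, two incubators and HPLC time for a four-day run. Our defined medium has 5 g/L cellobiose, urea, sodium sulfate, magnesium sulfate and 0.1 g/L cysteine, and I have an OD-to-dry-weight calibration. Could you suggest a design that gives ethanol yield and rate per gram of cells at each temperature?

Most people would stop growth by removing the nitrogen source, but in this species fermentation then peters out after about 24 hours, with something like half the sugar remaining. Most of your run would tell you little about temperature. The explanation may be that pyruvate-forming enzymes rely on ammonium. Keep your urea and let sulfur run out.

1. Make the medium without sodium sulfate and with only 0.01 g/L cysteine. Replace your magnesium sulfate with equimolar magnesium chloride, or it will defeat the limitation. Everything else, including trace metal sulfates, stays.
2. Purge oxygen rigorously. Keep the remaining cysteine, and do not compensate with sulfide, which would feed the cells sulfur.
3. At each temperature, assign three bottles to this medium, three to the same without cellobiose, and three to complete medium. The sugar-free set measures glycogen fermentation and should make no more than about 0.2 mM acetate. The complete set should reach OD600 2.5 to 3.
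4. Add anaerobically washed, growing cells to OD600 0.6 to 0.7. Expect the test bottles to settle around 1.3 to 1.5, and suspect stray sulfur if they go far beyond. Set time zero at the onset of the plateau, separately for each temperature.
5. From then on, sample at least twice daily for cellobiose, glucose, ethanol, acetate and lactate. Expect considerable lactate.
6. Take moles of cellobiose consumed and deduct half the moles of glucose released. Divide ethanol formed by this fermented amount to get yield. Glucose release is faster at 55 °C, so skipping the deduction would bias your comparison.
7. For every sampling interval, divide ethanol formed or cellobiose fermented per liter by grams of cells per liter and hours. Rates should decay faster at 55 °C, so the better temperature may depend on holding time.

These amounts come from limited experience and may not be optimal. Try a few bottles first to see how long activity persists and whether you need more sugar at the plateau. State in your report that the cells were sulfur-limited.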